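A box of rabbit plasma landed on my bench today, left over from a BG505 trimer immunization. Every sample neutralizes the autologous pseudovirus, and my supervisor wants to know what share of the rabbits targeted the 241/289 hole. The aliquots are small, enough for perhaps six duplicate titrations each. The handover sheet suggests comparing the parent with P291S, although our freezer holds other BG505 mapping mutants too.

That pair could inflate my count, since C3/V4 responses also fail against P291S. I'll spend my six titrations on the parent, S241N, P291S, T465N, the glycan 339 deletion and a 357–360 mutant, looking for ID50 drops beyond twofold.

I'll count S241N loss without C3 losses as probable hole activity, remembering that fusion-peptide antibodies can mimic it. A 357–360 drop fits either C3 epitope. If 339 also matters and 241 doesn't, I'll favor C3/V4. If T465N is the only knock-in that hurts, I'll pencil in C3/465, because that distinction remains unvalidated.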